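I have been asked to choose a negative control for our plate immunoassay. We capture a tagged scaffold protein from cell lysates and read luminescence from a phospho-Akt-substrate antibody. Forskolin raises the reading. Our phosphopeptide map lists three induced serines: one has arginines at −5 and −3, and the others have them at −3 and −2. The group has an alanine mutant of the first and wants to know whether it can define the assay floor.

Each well's light comes from antibody bound to any phosphosite it recognizes on the captured protein. That can include PKA-type sites without the −5 arginine, so all three serines may count. I should expect our single mutant to keep responding, perhaps more weakly, which would make it a misleading floor. I will run wild type, the singles and the combinations, including the triple, with and without forskolin, dividing each reading by total captured protein. My control will be a construct that remains functional and whose induction falls to background.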